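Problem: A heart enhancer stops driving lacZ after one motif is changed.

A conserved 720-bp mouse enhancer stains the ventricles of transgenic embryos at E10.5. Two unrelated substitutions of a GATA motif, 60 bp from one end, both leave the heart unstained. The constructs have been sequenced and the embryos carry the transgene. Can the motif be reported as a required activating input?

Not yet. Both substitutions could create local damage that disables an enhancer able to work without the region.

Action: Truncate past the motif and its neighborhood, preferably at two nested endpoints. Run the wild type alongside, recording stained embryos out of all transgenics, pattern and strength.

If truncation also reduces staining, activating input is supported, although neighboring sites were removed too.

If staining survives, the remainder works without that input. Find out why:

1. Invert 50–80 bp around the motif, with and without a substitution, and repeat with different breakpoints. Rescue of the mutant supports local disruption, provided the unmutated inversion works.
2. Before dismissing activation, especially if inversion fails to rescue, mutate neighboring sites alone and with the GATA substitution. Increased or restored staining suggests that truncation removed a repressor along with a real activator.

Caution: Evidence for inversion rescue is narrow and its mechanism is inferred, so let these controls decide your case. Any claim about regulation of a distant gene requires editing the endogenous enhancer.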